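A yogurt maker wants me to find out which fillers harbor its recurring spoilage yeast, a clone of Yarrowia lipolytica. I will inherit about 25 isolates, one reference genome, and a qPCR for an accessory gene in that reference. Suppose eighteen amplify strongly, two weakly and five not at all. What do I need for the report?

I need identities for those last seven. In a meat-plant Listeria monocytogenes clone of clonal complex 9, members lacking the accessory target lmo1118 test negative, and weak signals in such typing can indicate the wrong complex. That doesn't settle how my yeast marker behaves, so I will assume neither stability nor variation. One reference cannot show that every member carries it.

Seven genomes are a manageable expense. I will accept the clear positives, sequence the weak and negative isolates, and keep their fillers listed unless comparison with the reference places those isolates outside the clone.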